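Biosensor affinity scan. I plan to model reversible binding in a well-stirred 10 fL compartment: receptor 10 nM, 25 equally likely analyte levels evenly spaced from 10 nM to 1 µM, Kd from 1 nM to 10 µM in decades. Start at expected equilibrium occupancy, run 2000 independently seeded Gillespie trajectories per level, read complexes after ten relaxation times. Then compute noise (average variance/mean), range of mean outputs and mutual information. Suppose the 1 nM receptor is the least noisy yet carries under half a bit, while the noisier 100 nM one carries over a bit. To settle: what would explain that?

I'll start with molecule counts: 10 nM in 10 fL is about 60 receptors. With occupancy p, the complex count is roughly binomial, so variance/mean is about 1 − p. That noise measure automatically approaches zero as the receptor fills, whether or not it senses anything useful.

Could finite sampling create the pattern? With 2000 trajectories per level, most variances are good to several percent. For 25 inputs, about 61 outputs and 50,000 samples, I estimate an upward information bias of roughly 0.02 bit at most, far below the gap. Starting at the expected occupancy suppresses variance initially, but ten relaxation times erase that memory.

I also wonder what the receptor does besides report. There are no adsorbing walls in this model, but binding depletes analyte in a closed compartment. For the 1 nM receptor at the lowest input, that reduces occupancy from about 91% to 73%. This actually makes that level easier to distinguish, and it hardly matters at higher inputs.

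The even spacing puts my second level at 51 nM, where the 1 nM receptor is already about 98% full. So 24 of the 25 inputs give about 59 or 60 complexes. Recognising the lowest level perfectly is worth only 0.24 bit, and the others add little. The 100 nM receptor instead runs from about 5 to 55 complexes, with standard deviations of two to four, enough to resolve a few groups of inputs.

I would explain the result by saturation. The 1 nM receptor is quiet because it is pinned at its ceiling, which also leaves it almost no response across most inputs. The 100 nM receptor's wider output range more than compensates for its extra noise. The trade-off is real for this input distribution, and I would expect inputs concentrated at lower levels to favour tighter binding.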